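A hasty reader, seeing no change after deleting Atf4 in mice, might call the gene dispensable. In one conditional line, however, the DNA inserted to allow deletion already disrupts splicing. The undeleted controls lack the protein too, so there is nothing left to remove.

The inhibitor CLR01 can be similarly misjudged. Its supposedly inactive analogue, CLR03, harms serum-free fibroblasts at doses where CLR01 does not, for unknown reasons. The control signal falls, and real inhibition looks feeble. In both cases, the reference has already moved in the direction expected of the treatment.

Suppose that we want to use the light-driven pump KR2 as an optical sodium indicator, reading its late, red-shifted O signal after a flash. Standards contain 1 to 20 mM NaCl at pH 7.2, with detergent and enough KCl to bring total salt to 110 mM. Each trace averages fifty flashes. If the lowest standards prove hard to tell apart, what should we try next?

The lowest standard is also the richest in potassium, and any response to that filler would raise the foot of the curve. Like the inserted DNA or the analogue, it would shrink the contrast, and we might abandon the indicator as insensitive. More averaging would not remove this bias.

Potassium cannot be assumed inert in KR2. It can be weakly pumped, and probably produces a small O signal where 1 mM sodium alone gives almost none. Reports conflict, so test your own preparation.

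Remake the standards with the bulky, non-transported cation N-methyl-D-glucamine, matching sodium, pH and ionic strength. If potassium contributes, the lowest readings should fall, and adding it back at fixed sodium should raise them. Hold pH steady, because alkalinity can enlarge O with little change in current kinetics. Since O need not track transport, do not interpret its disappearance in the new baseline as proton pumping.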